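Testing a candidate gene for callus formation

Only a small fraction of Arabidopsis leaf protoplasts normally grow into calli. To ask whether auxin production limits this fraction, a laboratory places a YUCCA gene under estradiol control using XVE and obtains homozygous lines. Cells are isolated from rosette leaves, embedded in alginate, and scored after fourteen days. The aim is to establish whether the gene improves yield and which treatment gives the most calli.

Pair every transgenic well with an identically treated wild-type well, including those receiving no estradiol, and make these pairs the primary comparisons. Background expression from XVE can be sufficient to stimulate callus. Where it is, comparing induced cells with their own vehicle control conceals the gain and may even suggest inhibition.

Plate the genotypes at equal density and leave one well of each untreated. Give the others vehicle or 0.1, 1 or 5 µM estradiol, holding DMSO at 0.1%. Treat one set at plating and another just before divisions begin, usually day 4, when induction can be more effective. This requires 18 wells. Perform three independent isolations, analyze them as blocks, and adjust for multiple testing.

Next, measure the transcript and plot yield against expression. If uninduced cells outperform both wild type and all induced cultures, background expression may already be optimal. Confirm this with another line, and test whether a little IAA reproduces the gain.

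Support for these doses and days is narrow, so adjust them to your own line's expression and division schedule.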